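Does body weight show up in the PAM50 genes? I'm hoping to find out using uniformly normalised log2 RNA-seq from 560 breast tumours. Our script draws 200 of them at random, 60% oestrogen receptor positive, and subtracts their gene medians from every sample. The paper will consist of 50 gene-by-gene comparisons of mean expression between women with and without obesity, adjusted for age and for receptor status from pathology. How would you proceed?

Your script is fine for this job. The random draw matters when centred profiles are used to assign PAM50 subtypes. A new draw moves each gene's reference by a different amount, which changes the ranking of genes within a tumour and flips tumours that correlate almost equally with two centroids.

You are comparing one gene at a time, and your groups and covariates all come from clinical records. For any gene, the script subtracts the same median, m, from every woman. The difference between group means is therefore (A − m) − (B − m) = A − B, whichever 200 tumours supply m. In a regression, the intercept absorbs the shift, leaving the obesity coefficient, its standard error and its p-value unchanged.

Centre once, as planned. For each gene, fit a linear model with an intercept and terms for obesity, age and receptor status. Report the 50 obesity coefficients as adjusted log2 differences, with 95% confidence intervals and Benjamini–Hochberg adjusted p-values.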